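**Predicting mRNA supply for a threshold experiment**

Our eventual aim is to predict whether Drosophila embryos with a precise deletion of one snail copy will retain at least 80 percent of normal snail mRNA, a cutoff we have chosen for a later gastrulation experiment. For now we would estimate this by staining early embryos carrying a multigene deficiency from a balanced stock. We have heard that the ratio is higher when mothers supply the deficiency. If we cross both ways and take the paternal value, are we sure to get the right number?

No. Crossing both ways will reveal the dependence on direction, but the paternal value is only the best place to start.

Let two-copy controls have a mean signal T, and let the loss of one snail copy alone leave qT. You want to know whether q reaches 0.8. Deficiency embryos also lack neighboring genes and have a parent from another stock, so write their measured ratios as R(maternal) = q + a and R(paternal) = q + b, where a and b collect any other effects of each cross.

Subtraction gives a − b, which for snail is about 0.25. That could easily put the two ratios on opposite sides of your cutoff. Since the recovered fraction is (R − 0.5)/0.5, or 2R − 1, it can also make partial compensation look complete.

Subtraction does not tell you that b is zero. The extra expression probably comes from the genotype of the deficiency mothers, which makes the cross with matched mothers the better bet for approaching q.

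To obtain the ratios, mate deficiency males to females of the genotype that produces your controls, and set up the reverse cross alongside. Stain stage-matched embryos from both together with the controls. Include genotyped two-copy siblings, whose signal shows whether expression moves with both copies present. Divide each one-copy mean by T. Use either ratio if they agree within the precision your cutoff demands, and otherwise report both.

Mothers carrying only the balancer can help trace a difference. An allele making mRNA without functional protein should give about 0.5 if compensation requires feedback, but that checks the assay without establishing a or b for your embryos.

Your decision turns on the value of q itself. Draft the gastrulation experiment around the paternal ratio, and measure the precise deletion before committing to it.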